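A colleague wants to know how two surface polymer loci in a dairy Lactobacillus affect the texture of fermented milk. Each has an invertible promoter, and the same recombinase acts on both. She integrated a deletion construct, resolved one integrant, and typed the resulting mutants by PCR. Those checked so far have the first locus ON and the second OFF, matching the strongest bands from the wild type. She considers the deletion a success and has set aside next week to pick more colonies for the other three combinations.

The deletion is useful, but another week of picking will probably return the same strain. Removing a recombinase leaves promoters as they were, and her wild-type bands suggest that one state dominates. Descent from one integrant narrows the variety further. Even among independent mutants, a combination present at 1% takes about 300 clones to find with 95% probability.

She should let one mutant switch again, then stop the switching. Recombinase supplied from a plasmid can remove the natural bias and bring rare states within reach. That rests on one Bacteroides enzyme, so step 3 is her test of whether it carries over.

1. Choose one verified markerless deletant.

2. Clone the intact recombinase gene behind a working promoter in a plasmid that replicates in her strain. An integrating vector is unsuitable because the gene has to leave again.

3. Transform, grow with antibiotic, and run orientation PCR beside the deletant and wild type. Move on when both directions are well represented at both loci. Otherwise, extend growth or change expression.

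4. Subculture several separate lines without antibiotic. Plate and patch for sensitive colonies, continuing the passages if few appear.

5. Type both promoters in these colonies. Estimate the rarest frequency p from qPCR or the first batch, and screen ln(0.05)/ln(1 − p) clones, about 30 if p is 0.10.

6. Purify several independent isolates of each combination. Confirm by PCR that the plasmid and gene are gone and that orientations survive passage. A second recombinase acting on these sites would defeat the locking.

7. Sequence the switches, since repeat number can vary and may affect transcription. Measure both transcripts in every combination, since one locus may influence the other. Check for settling before using optical density to match inocula.

If the plasmid will not cure or a combination stays missing, she should build that orientation by allelic exchange.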